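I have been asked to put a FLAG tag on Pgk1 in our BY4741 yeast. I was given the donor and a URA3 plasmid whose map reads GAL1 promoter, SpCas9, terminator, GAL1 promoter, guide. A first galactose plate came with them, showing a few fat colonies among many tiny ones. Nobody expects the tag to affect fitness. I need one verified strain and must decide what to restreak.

My instinct says that edited cells stop being cut, so the fat colonies should be the winners. But I count two GAL1 promoters on that map, and they can recombine with each other. That probably drops part of the editing machinery while keeping URA3, leaving cells that pass selection and grow fast without being edited. Cells with the whole plasmid have to make Cas9 and mend a break. I therefore want the tiny colonies, however harmless the tag is. Had the map shown one GAL1 promoter, I would still expect mixed sizes, but would have no grounds for choosing by them.

First I'll check that the plate is sparse, since crowding also makes colonies small. If it isn't, I'll repeat the transformation and spread it more thinly on galactose medium lacking uracil. After four or five days at 30°C, I'll take ten small, well-separated colonies, writing down their sizes before I restreak them.

This preference rests on only a few related vectors, and I don't know how strong it is for ours. I'll take four big colonies as well and compare the groups. If a no-donor plate also grows big colonies, I won't condemn the guide on that basis, because recombined plasmids could explain them.

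Being small proves nothing, so every pick gets a PCR with primers outside the donor arms, on a gel that resolves the tag. Only clean positives go for sequencing. The positive fraction among my ten gives me p. Should I need another candidate, screening ln(0.05)/ln(1 − p) more, rounded up, gives a 95% chance of at least one. If p were 0.3, that would mean nine.

Finally, I'll cure the plasmid and grow the clone beside BY4741. Any lingering slowness would make me suspect a petite mutation or a problem with the tag.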